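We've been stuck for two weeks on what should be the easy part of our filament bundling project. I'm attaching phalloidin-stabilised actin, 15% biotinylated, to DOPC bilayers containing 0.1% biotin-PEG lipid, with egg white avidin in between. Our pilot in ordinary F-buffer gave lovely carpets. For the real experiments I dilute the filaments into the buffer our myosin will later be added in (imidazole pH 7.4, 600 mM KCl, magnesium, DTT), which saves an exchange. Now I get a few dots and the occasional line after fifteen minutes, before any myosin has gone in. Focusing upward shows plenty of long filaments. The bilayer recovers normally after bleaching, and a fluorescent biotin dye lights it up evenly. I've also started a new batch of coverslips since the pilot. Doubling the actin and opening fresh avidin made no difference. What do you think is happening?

I think the 600 mM KCl is preventing capture. Egg white avidin is strongly positive and actin is negative, so in F-buffer the filaments are pulled down and held while biotin bonds form. High salt screens that attraction and leaves them hovering, possibly because avidin's sugars obstruct their approach. Your dots are probably filaments caught at one point. The fluid bilayer and even biotin staining argue against bad coverslips or inactive avidin.

Attach the filaments in F-buffer (50 mM KCl) for 10 to 15 minutes, then exchange gently with about five chamber volumes of myosin buffer. Run direct high-salt loading alongside, using the same actin and new coverslips. Established biotin bonds tolerate this salt, but a dense carpet doesn't prove they have formed, so check what survives the exchange and include a biotin-blocked avidin control.

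If the carpet lifts or the blocked control retains many filaments, your pilot was probably held mostly by charge, so check the actin's biotinylation and switch to neutravidin. If neither loading condition works, suspect free biotin in the actin or leftover avidin in solution coating the filaments. Pellet and resuspend the actin, and rinse more thoroughly after the avidin.

To load in high salt and save the exchange, use neutravidin, which captures filaments at low or high salt. Native streptavidin should also work, since high salt screens its repulsion of actin. If coverage is still sparse, raise the biotin-PEG lipid to about 1% and add 0.2 to 0.3% methylcellulose to crowd filaments onto the surface. Wash it out afterwards, since it can bundle actin itself.

If this is myosin II, bundling will need the KCl lowered to roughly 50 to 150 mM so it can form filaments. If you keep avidin, its attraction will return then, so include a myosin-free control.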